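A broad survey of cell metabolites can show the cofactor NADP rising when it has really fallen. Its two forms probably decay and turn into each other during extraction and storage, and do so unequally in the groups being compared.

Protein makers meet something similar with ACE2, an enzyme that trims the ends of proteins. Insect cells secrete it well, but it probably nibbles off its own purification tag during culture. Little is captured, and the cells get blamed for making little.

In both cases, chemistry carries on between the moment we care about and the moment we measure.

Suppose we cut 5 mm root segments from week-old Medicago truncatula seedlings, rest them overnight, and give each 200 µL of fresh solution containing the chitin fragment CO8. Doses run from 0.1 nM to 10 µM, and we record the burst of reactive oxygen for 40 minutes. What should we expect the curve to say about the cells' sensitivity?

Here too, a breakable molecule shares a liquid with something biologically active. Given time, such mixtures hold less of the original and more of its products.

The well corresponds to the culture flask, CO8 to the tag, and the root's chitin-cutting enzymes to ACE2. This time the cause is established: Medicago roots can destroy about half the CO8 in 10 minutes, leaving weaker stimulants. Expect the cells to look less sensitive than they are.

An extract can be chilled and acidified, but a root has to keep working, so the protection must be selective. Pretreat for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor, and include it again with the CO8. This slows the loss and strengthens the burst at 1 µM CO8, although how far the whole curve moves is not established. Run every dose with and without inhibitor, matching solvent and pH, and report both half-maximal doses as apparent values.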